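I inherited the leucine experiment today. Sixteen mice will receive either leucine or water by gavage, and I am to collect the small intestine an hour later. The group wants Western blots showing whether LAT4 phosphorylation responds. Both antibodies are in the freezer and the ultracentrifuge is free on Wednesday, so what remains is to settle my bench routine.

My instinct is to scrape and snap-freeze, but that could leave me with hardly any full-length LAT4. The slide probably crushes cells into mucus and digestive enzymes, so speed would not protect me. I need clean, whole villi before I break anything open.

I'll chill calcium- and magnesium-free PBS and have protease and phosphatase inhibitors present from collection onward. After lifting off the mucus with a coverslip, I'll give the tissue pieces three hard 10-second washes, 20 mL each. Next comes a cold half hour turning in 2 mM EDTA. Five soft inversions in new PBS, followed by 15 forceful ones in another portion, should free the villi. Once I've seen them, I can pellet, rinse and sonicate them, clear the lysate, and bring down membranes for an hour at 100,000 × g.

Will the wait erase the response? Daily phosphorylation changes remain visible this way, though I can't assume there is no drift. I'll stagger the gavages to keep handling equal. First I'll rehearse on a surplus mouse and look for fragments. If the band is intact, I'll proceed and divide actin-normalized phospho-LAT4 by actin-normalized total.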